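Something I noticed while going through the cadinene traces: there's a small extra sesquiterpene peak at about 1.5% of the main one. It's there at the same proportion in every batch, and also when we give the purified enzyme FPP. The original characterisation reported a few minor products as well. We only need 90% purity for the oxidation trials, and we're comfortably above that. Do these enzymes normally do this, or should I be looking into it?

Yes, this is normal, and you don't need to look into it. Sesquiterpene synthases work through a series of reactive carbocations, and a small fraction lose a proton at a different position or rearrange before reaching the main product. Cadinene synthases commonly give a few related hydrocarbons this way, and 1.5% is a small amount by the standards of the family.

Your observations fit that well. The purified enzyme gives the same peak, which rules out host metabolism and the medium, and a fixed ratio is what you'd expect from one active site making both compounds. It also agrees with the original characterisation.

Go ahead with the oxidation trials using the material as it is. Keep a trace of the starting batch and run a no-oxidant or no-catalyst control alongside, because the minor compound may oxidise too and you won't want to mistake its product for a cadinene side reaction. In your write-up, "an unidentified sesquiterpene at about 1.5% of the main peak area" is enough.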